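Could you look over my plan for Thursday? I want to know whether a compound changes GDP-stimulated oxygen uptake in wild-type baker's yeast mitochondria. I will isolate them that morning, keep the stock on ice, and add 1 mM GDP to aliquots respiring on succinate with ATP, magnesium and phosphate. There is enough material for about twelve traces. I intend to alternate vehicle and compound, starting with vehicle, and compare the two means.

Reserve your first trace for untreated GDP and report it separately. It can show roughly 2.3-fold stimulation, whereas later aliquots hold near 1.25-fold for hours. Alternation cannot cancel something that happens once, so your inflated control mean would suggest inhibition.

After 15–30 minutes, repeat vehicle traces until two consecutive increments (rate after GDP minus baseline) agree within your usual repeatability. Then run vehicle and compound in balanced order, averaging only those traces, and finish with another vehicle. The evidence comes from one laboratory and strain, so confirm this plateau in every preparation.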